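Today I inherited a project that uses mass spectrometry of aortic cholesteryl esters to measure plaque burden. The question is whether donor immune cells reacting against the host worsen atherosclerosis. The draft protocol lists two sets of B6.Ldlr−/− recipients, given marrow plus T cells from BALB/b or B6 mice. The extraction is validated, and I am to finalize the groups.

Much of that ester sits in donor-derived macrophages, so switching strains changes susceptibility too. Resistant BALB/b grafts could give me lower readings than B6 grafts even if their T cells promote lesions. I will add BALB/b marrow alone, which provokes little host attack, and subtract its mean from that of BALB/b marrow plus T cells. That becomes my primary result. B6 marrow with and without T cells just tests whether mismatch is necessary. Since the literature is divided, I will check the strain effect between my marrow-only groups.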